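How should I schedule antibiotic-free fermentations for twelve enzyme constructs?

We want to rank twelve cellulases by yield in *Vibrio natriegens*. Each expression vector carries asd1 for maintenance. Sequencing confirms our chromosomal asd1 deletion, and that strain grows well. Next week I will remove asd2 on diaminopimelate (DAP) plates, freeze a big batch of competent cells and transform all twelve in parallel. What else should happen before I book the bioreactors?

Hold the booking, because your schedule depends on a cell bank you probably cannot make. An empty double mutant would have to live on supplied DAP, which appears not to work in *V. natriegens*. Poor import is suspected, though the evidence is only unsuccessful strain construction. Your present strain is healthy because Asd2 still works.

Bank a host carrying a helper plasmid instead.

1. Give your single mutant a curable helper expressing asd1 constitutively. It must be compatible with the editing and expression vectors, and lack the asd2 homology arms and any guide target.
2. Remove asd2 on normal salt-supplemented medium, selecting for the helper and editing plasmids.
3. Verify both loci by sequencing PCR products primed outside the arms. Cure the editing plasmid and freeze this strain.
4. Introduce each cellulase vector using a temporary marker, and only then cure the helper.
5. Withdraw antibiotics and check retention over as many generations as a run takes.

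Confirm helper loss before ranking yields, since a leftover helper lets cells survive without the cellulase vector. Then book the reactors.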